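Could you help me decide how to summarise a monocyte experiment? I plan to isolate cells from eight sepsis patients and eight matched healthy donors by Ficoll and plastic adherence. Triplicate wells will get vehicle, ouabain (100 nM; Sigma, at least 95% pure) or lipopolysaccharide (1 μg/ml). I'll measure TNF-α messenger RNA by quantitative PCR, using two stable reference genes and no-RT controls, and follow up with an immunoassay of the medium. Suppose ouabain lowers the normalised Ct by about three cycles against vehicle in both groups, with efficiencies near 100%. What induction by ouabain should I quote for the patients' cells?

Three cycles at near-perfect efficiency means three doublings, so I need to ask whether anything besides ouabain could produce them. The powder comes first, since 95% purity says nothing about endotoxin. At 100 nM I have roughly 60 ng/ml of ouabain, and monocytes start responding to roughly 10–100 pg/ml of lipopolysaccharide. Endotoxin would therefore need to make up around 0.02–0.2% of the powder. That fits within the specification, but would be gross contamination for a crystallised plant glycoside, so I think it unlikely. The human sodium pump is sensitive at this dose, giving the drug a credible route of its own.

Next I think about the handling. Ficoll, medium and solvent are shared with the vehicle wells, as is the plastic, although adherence itself transiently induces TNF-α message. That could raise the baseline and shrink the fold change, but it cannot create a difference between identically handled wells. It simply makes this a result for adherent cells.

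I also wonder whether pump inhibition could depress the reference transcripts and mimic induction. They would both have to fall about eightfold to explain the result, which their stability rules out.

I would quote about an eightfold induction of TNF-α mRNA by ouabain, relative to the patients' own vehicle-treated cells. I would average the triplicates, calculate each patient's ΔΔCt, and back-transform the mean and confidence limits across the eight patients. The fold induction is similar in healthy donors, although absolute levels may differ, and the immunoassay will show whether secretion follows.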